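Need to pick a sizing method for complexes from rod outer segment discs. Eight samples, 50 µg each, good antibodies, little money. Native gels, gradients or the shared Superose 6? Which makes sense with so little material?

Go with blue native gels and immunoblotting. All eight samples fit on one gel with material left for repeats, whereas gradients and Superose 6 dilute them into many fractions.

1. Pool a little of each and test DDM and digitonin at 5, 10 and 20 g per g protein, since disc lipids cause smearing when detergent is limiting.
2. Solubilise 10 µg per sample for 30 minutes on ice, spin at 20,000 g for 20 minutes, and add G-250 to a quarter of the detergent concentration.
3. Run 2 to 5 µg on a 3 to 12% gel and blot onto PVDF.

Keep lighting consistent, because bleaching changes associations. Sizes are apparent, as they include detergent, lipid and dye. Use Superose 6 if Coomassie disrupts your complex, or gradients for very large assemblies.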